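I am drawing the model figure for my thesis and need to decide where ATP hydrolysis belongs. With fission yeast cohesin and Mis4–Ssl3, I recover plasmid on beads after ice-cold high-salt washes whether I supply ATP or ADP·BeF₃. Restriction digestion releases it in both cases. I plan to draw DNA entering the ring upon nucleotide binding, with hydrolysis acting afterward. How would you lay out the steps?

That drawing could wrongly make hydrolysis dispensable for loading. With ADP·BeF₃, DNA sits enclosed between the loader and Smc3, an intermediate that survives cold salt and releases cut DNA just as loaded cohesin does.

Before ordering the steps, repeat both reactions alongside a no-nucleotide control. Hold half the washed beads at 32°C for 60 minutes in nucleotide-free buffer with 500–750 mM NaCl, and half on ice. Wash again and calculate retained DNA over input, correcting for the split. Warming removes the intermediate while loaded rings stay, so base your figure on the warmed samples.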